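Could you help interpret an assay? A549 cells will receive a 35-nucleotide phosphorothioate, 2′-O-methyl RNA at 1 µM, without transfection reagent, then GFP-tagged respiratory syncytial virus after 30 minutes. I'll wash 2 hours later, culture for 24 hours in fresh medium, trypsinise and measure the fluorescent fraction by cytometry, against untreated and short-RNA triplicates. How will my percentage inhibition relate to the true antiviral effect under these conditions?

Let's write up what we calculate: inhibition is one minus the treated GFP-positive fraction divided by the untreated fraction, multiplied by 100. Both sets of wells share the virus, wash, culture time and trypsinisation, so we are looking for something that affects only the treated side without being antiviral.

Toxicity is the first candidate, since phosphorothioates bind many proteins and can harm cells. But we are giving 1 µM for about two and a half hours, without transfection reagent, an exposure that A549 cells should tolerate well. We are also measuring a fraction, so losing infected and uninfected cells equally would leave it unchanged. To fake substantial inhibition, the RNA would have to remove infected cells selectively, or make the survivors too sick to express GFP. Neither is likely at this exposure, and gross damage would show in cell yield and scatter.

Next we ask whether the RNA could alter the reporter independently of infection. Little freely added oligonucleotide reaches the cytosol, and GFP is made from the viral genome after the wash, so appreciable direct interference is unlikely. If the RNA blocks attachment or entry, as a phosphorothioate of this length plausibly does, that is part of the antiviral effect we want to measure.

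Finally, does the inoculum cancel in our ratio? It does not cancel perfectly, because a cell infected twice still counts once. If nearly all untreated cells were positive, we would understate the reduction in infectious events. At moderate infection that compression is modest, and the reduction in infected cells is still measured correctly.

So we should expect your percentage inhibition to be a good estimate of the true antiviral effect under these conditions. Gate on live singlets and report it as the reduction in infected cells at 24 hours, using the short RNA to judge length dependence.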